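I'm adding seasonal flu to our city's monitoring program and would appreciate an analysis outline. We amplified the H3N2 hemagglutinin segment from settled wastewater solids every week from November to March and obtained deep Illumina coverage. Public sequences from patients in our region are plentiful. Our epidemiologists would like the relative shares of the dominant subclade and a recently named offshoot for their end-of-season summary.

Use WEPP to estimate individual hemagglutinin haplotypes, then add them up by subclade. The tempting shortcut is one mutation barcode per subclade, but flu keeps drifting after a subclade is named, and the same substitution often appears on neighboring branches. A barcode fit can credit those reads to the wrong group. Deep coverage cannot repair the reference, and resampling only repeats the mistake.

Start with a full, subclade-labeled mutation-annotated tree for that segment, spanning your season and retaining inferred ancestors. Keep to the one segment, because reassortment gives others different histories. Provide the matching reference, primer positions and reads, masking bases under Phred 20 and alleles under 0.5%. Let WEPP place reads, select candidates and refine their proportions. Then count each haplotype once, under either the offshoot or the remaining parent.

A single segment offers limited distinguishing sites, so merge the groups if indistinguishable haplotypes span them. Treat this application as unproven until you can recover known proportions from simulated mixtures of your region's real patient sequences.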